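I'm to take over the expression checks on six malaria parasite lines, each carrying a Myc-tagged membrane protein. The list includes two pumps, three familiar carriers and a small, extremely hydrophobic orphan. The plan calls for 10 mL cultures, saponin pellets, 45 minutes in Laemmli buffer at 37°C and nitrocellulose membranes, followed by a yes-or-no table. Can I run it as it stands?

I notice that six different molecules get one temperature, chosen by custom, and that I would read the treated samples as though nothing had changed. But tolerance varies, and ordinary handling can ruin a sensitive component without visible warning. Certain virophages, little viruses that rely on larger ones, reportedly stop being infectious when frozen for safekeeping. The mechanism is unknown, so all I can borrow is distrust of a step that is supposed to be harmless.

Mine is the 37°C incubation, and the orphan is its likeliest casualty. Five good bands would persuade me to write "no" against the sixth, perhaps wrongly. Very hydrophobic proteins can be lost even at that temperature while other multipass proteins blot normally, probably because they aggregate. Support for this is slim, and cooler isn't necessarily better, so I want both conditions on the first blot.

I'll digest the washed pellets with DNase I, add an equal volume of room-temperature 2× Laemmli buffer, and split before warming anything. One set stays on the bench for the 45 minutes. I'll load the pairs beside untagged controls and take a long exposure before filling in the table.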